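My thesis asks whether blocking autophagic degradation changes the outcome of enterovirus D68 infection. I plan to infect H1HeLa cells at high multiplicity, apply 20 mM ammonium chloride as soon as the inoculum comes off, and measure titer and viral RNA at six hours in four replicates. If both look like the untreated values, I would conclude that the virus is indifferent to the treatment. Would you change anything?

Add a parallel group that first receives 20 mM ammonium chloride three hours after adsorption, midway through exponential growth. In these cells, that timing sharply lowers titer and reduces viral RNA, whereas your schedule leaves both normal at six hours. Four replicates of one schedule cannot reveal the difference.

Keep the drug on until a shared six-hour harvest, and give each group an untreated control with the same medium changes. Timing alone cannot attribute a drop to autophagic degradation, so describe it as a drug-sensitive window, and tie any normal yield to the schedule that produced it.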